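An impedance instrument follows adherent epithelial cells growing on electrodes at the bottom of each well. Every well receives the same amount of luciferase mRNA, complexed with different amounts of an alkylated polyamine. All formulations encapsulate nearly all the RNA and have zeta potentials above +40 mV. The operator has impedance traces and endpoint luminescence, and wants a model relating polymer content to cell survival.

Size the low-ratio complexes before modeling survival. Cells respond to material that reaches them. Polymer sufficient to bind RNA may be insufficient to prevent aggregation, even at high charge. Balancing buoyant weight, Δρgπd³/6, against drag, 3πηdv, gives settling velocity v = Δρgd²/(18η), with excess density Δρ, gravitational acceleration g, diameter d and viscosity η. At equal density, quadrupling diameter speeds settling sixteenfold. Less polymer can therefore produce more luminescence and more death. Since settling remains an inference, remake the same composition at pH 5.4. Shrinking particles and recovering survival would implicate aggregation.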